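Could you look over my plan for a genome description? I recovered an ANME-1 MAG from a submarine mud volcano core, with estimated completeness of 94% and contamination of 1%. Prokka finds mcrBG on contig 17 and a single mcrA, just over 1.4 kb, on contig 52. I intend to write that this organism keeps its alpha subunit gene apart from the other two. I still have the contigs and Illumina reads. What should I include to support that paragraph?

Hold that sentence, because your mcrA may be a truncated second copy, whatever the quality scores say. First, extract contig 17 from mcrG to its end and search all six frames against full-length ANME-1 McrA. Prokka can miss an operon copy cut off there. Second, see whether XerC/XerD-type integrases bracket the gene on contig 52.

If both checks are positive, describe a probable mcrBGA operon interrupted by assembly, plus a separate shortened mcrA. If contig 17 ends too soon, call the copy number unresolved. The precedent is limited to MAGs, so verify each junction with your reads.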